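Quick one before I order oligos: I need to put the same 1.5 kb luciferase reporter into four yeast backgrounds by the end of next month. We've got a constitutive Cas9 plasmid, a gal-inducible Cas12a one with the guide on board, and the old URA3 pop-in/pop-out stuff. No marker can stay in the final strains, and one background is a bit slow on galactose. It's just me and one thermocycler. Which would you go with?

I'd use the constitutive Cas9 plasmid. It leaves no marker once cured, sidesteps the slow galactose strain and lets you run all four in parallel.

Check that the guide site and flanks match in every background, then order two guides, donor primers with 60 bp homology tails, and primers for both junctions and the whole locus. Make sure insertion destroys the target. Transform about 500 ng plasmid with 1 to 2 µg donor and screen eight colonies each, which fits one thermocycler run. Sequence the positives, check that no unedited allele remains and cure in YPD. Allow about three weeks.

If one strain resists, extend the arms to 500 bp. Cas12a is a good backup for the galactose-competent strains if its guide already targets your site, while pop-in/pop-out is slower and needs ura3 hosts.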